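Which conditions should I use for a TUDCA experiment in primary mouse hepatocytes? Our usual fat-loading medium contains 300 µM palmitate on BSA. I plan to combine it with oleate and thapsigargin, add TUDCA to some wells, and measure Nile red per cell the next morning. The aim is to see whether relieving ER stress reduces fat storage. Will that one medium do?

Run two lower loads beside it, because a negative result at 300 µM alone would tell you little. In one human iPSC-derived hepatocyte line, TUDCA lowers lipid at 0–50 µM palmitate, yet 200 µM hides the effect entirely. Mouse cells and your BSA ratio may have different thresholds.

Use 0, 50 and 300 µM palmitate, each with 25 µM oleate and 1 µM thapsigargin, after pretreating with 500 µM TUDCA or vehicle. Include fatty acids alone at every load to see how much thapsigargin contributes, along with carrier and thapsigargin-only wells. Equalize BSA, and read Nile red per cell and nuclear counts at 18 hours.

If rescue is clear at 300 µM, keep your medium. If it appears nowhere, check that thapsigargin raises lipid and that TUDCA reduces 4-hour CHOP mRNA before drawing conclusions. If it appears only at 0–50 µM, the high load is masking it, though that does not tell you how, and you should switch to the low loads. Wherever you find rescue, require an unrelated chaperone or pathway knockdown to reduce lipid and stress markers before calling it ER stress dependent.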